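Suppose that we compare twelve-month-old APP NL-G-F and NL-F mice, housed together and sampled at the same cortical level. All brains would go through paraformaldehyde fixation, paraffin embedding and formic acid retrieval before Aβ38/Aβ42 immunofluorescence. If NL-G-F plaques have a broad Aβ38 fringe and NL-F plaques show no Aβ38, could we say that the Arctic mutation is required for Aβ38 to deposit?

Best answer: Your inference rests on a shape in one group and an absence in the other, both observed after rough handling. Incomplete preservation can make a substance look spread out in one specimen and undetectable in another. A single technical fault can therefore pass for two distinct phenotypes.

This preparation can produce just that pair of appearances, with hazy Aβ38 in NL-G-F and none visible in NL-F. Paraformaldehyde probably secures these mouse plaques too weakly for the retrieval. You would risk crediting the mutation with an all-or-none effect that depends on your fixative.

Run both lines in Bouin's fluid, which gives solid plaques and can show Aβ38 in NL-F animals whose paraformaldehyde-fixed hemisphere looks negative. Davidson's is an alternative for NL-G-F, but is untested in NL-F. Immerse for a day immediately after saline perfusion, keeping paired paraformaldehyde hemispheres from a few mice of each line. Use the same four-minute treatment in 98% formic acid and the same imaging settings throughout. Do not assign to genotype any feature that changes with fixative. If paraformaldehyde blocks are all you can get, report both the fringe and the absence as possibly artefactual.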